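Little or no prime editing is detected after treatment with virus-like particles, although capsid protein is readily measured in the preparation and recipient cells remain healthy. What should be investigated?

Investigate the cargo first, especially the pegRNA. Gag forms particles without editor, guide or envelope, so abundant capsid says little about activity. The main possibilities, in rough order of likelihood for a validated guide, are these:

1. The particles carry too little intact guide. Measure it by RT-qPCR with DNase treatment and a no-RT control. Use an epegRNA, increase its share of the production mix, and confirm that its aptamer matches the packaging protein, such as MS2 with MCP. An extra 5′ G added for U6 can further reduce loading and editing with some guides. If present, try a 20-nucleotide spacer, keeping the native first base or replacing it with G.
2. The editor is poorly packaged or released. Blot pelleted particles for Cas9, looking for full-length free editor at roughly 220 to 240 kDa. If it is scarce or mostly uncleaved, verify the constructs and titrate Gag-editor against Gag-Pol, which supplies the protease.
3. Entry or active dose is inadequate. Confirm that the envelope is present and suits the cells, using a GFP vector with the same envelope. Try fresh particles concentrated about 100-fold, and avoid repeated thawing.
4. The edit is too inefficient for a brief pulse of editor. Confirm the recipient's target sequence, then optimise PBS and template lengths, add a nicking guide, or include silent changes that evade mismatch repair. Start here if the guide is untested.
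5. The assay misses low editing. Use amplicon sequencing at about 72 hours with an untreated control, since Sanger traces are unreliable below roughly 5%.

The quickest way to separate these is an add-back experiment. Transfect an easy line carrying the target with guide plasmid, editor plasmid or empty vector, then add particles the next day. Include each plasmid alone and both together without particles. Rescue by one component identifies what the particles lack. Failure of both plasmids together implicates the design or assay, while editing only with that pair suggests failed entry or a shortage of both cargoes.

If particles edit the easy line but the intended cells remain resistant, try another envelope or electroporate editor mRNA with synthetic pegRNA.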